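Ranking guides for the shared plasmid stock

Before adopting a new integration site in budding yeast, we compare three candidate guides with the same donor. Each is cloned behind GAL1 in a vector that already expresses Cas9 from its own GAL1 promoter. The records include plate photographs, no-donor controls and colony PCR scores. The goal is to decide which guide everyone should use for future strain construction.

1. Start with the vector map. Two GAL1 promoters can recombine and yield large, poorly edited colonies, so scoring the most prominent colonies can make a good guide look bad. For single-GAL1 vectors, sample across sizes, which vary without a demonstrated connection to editing.
2. Grow sparse selective galactose plates at 30°C for four to five days, because even harmless integrations can emerge slowly.
3. Score eight to twelve small colonies per guide, recording size at picking. Unequal mixtures of sizes would distort the ranking.
4. Score several large colonies separately, since the size effect is established for few vectors.
5. Verify integration with primers beyond the donor arms, then sequence clean products, because small colonies can also fail.
6. Rank guides by the edited fraction p among small colonies, treating close values as ties. Tell users to screen ln(0.05)/ln(1 − p) small colonies, rounded up, for a 95% chance of success.
7. Never discard a guide solely for large no-donor colonies, which may be recombinants.
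8. Check plasmid-free clones against the parent, since continued slowness suggests petites or a harmful insertion.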